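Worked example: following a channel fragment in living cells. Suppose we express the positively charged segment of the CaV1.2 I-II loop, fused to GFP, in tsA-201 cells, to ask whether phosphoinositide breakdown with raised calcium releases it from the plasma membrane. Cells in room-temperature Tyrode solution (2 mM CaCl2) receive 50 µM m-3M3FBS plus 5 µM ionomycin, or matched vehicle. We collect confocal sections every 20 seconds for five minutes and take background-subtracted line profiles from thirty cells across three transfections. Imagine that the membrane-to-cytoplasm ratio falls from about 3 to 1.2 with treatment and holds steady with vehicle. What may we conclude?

I recognise this translocation assay from lipid probes such as the PLCδ PH domain. It relies on a probe that exchanges quickly with the cytoplasm, a cell that keeps its outline, and known lipid specificity. A basic peripheral segment should exchange well within five minutes, and tsA-201 cells offer enough cytoplasm for line profiles.

Could the drugs simply damage the membrane enough to reduce any protein's rim? Ionomycin can cause blebbing, but going from 3 to 1.2 removes about 90% of the excess over cytoplasm. Damage sufficient to do that should be conspicuous in the images and is unlikely to dominate this short, room-temperature exposure. Leakage would drain cytoplasmic GFP and tend to raise the ratio, while uniform bleaching would cancel. A transmembrane marker would provide confirmation, but I would already read this as release.

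Specificity transfers less well, because a basic segment may sense overall surface charge. Calcium could contribute by screening that charge, scrambling phosphatidylserine or recruiting calmodulin. Those contributions could be substantial, so they would matter for a claim about PIP2 alone, but the question here deliberately combines lipid breakdown with raised calcium.

I conclude that the combined treatment releases most of the fragment's membrane enrichment into the cytoplasm within five minutes, consistent with reversible binding to acidic lipids, including phosphoinositides. The experiment does not apportion the effect between hydrolysis and calcium, or show that the segment behaves this way in the intact channel.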